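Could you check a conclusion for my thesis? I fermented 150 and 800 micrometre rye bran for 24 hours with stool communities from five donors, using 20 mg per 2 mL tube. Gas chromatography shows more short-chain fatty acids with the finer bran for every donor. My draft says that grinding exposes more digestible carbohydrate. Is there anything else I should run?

Run inert beads first. Particles that feed nothing can modestly increase these acids, finer ones more so, even after 24 hours in 5% glucose. Your explanation may therefore claim too much.

Test washed 150 and 800 micrometre beads at several masses from 0 to 500 mg with the same donors. Give every tube, including bead-free controls, 5% glucose, since starvation would conceal the effect. Compare the fine-minus-coarse gap within donors against the bran's, approximately, at similar surface area. Findings vary among laboratories, so check whether your cultures respond.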